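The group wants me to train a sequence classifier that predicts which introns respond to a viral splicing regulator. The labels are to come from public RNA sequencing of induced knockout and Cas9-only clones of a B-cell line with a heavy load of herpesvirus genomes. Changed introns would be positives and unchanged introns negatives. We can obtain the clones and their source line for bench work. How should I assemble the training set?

These reads come from selected clones, so each label reflects the gap between the knockout and whatever protein the control happens to make. For ORF57 in induced BCBL-1, Cas9-only clones make much less than the parent. My negatives might therefore include real targets that need a higher dose. Compensation is another concern, as it probably maintains K8 splicing in ORF57 knockouts. A classifier would learn any such labelling errors.

I'll first convert junction counts to spliced fractions, since counts also rise with expression. The larger job is checking the negatives. I'll induce the source line with both clones, blot against a range of source lysate dilutions plus an induction marker, and assay candidate negatives and several known targets by RT-PCR.

Where a low control accompanies a difference seen only with the source line, I'll withhold the label and try graded add-back for crucial introns. Where expression is normal or all three agree, I'll try acute depletion in the source line.

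Reproducible changes will enter as positives. Unchanged introns stay unlabelled unless a full-level control, responding known targets and depletion support calling them negative.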